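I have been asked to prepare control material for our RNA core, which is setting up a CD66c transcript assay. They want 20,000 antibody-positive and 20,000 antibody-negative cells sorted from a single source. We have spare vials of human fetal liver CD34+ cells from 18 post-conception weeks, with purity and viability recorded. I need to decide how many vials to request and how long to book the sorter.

These fractions come from drawing a threshold across antibody fluorescence, so my yields depend on where background really ends. My marrow habit would be to call the big peak negative and collect its bright tail. But CD66c, like CD33, is widespread on fetal liver CD34+ cells at this age. I could fill both tubes with positive cells.

I'll therefore run an Fc-blocked pilot, taking the boundary from a fetal fluorescence-minus-one tube and using adult blood mononuclear cells only to compare intensity. Adding CD38, CD45RA, CD90 and CD49f to CD34 will show whether the positives include phenotypic stem cells. I won't label that tube "granulocyte progenitors."

The negatives may be what limits me. My input is desired cells / (gate frequency × viability × CD34 purity × recovery). If those terms were 0.1, 0.8, 0.9 and 0.5, I would need about 560,000 cells. They are placeholders, since I have no reference percentage to borrow.

If staining is continuous, I'll record intensities too. If it looks suspect, I'll check titration and unmixing, then try another clone.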